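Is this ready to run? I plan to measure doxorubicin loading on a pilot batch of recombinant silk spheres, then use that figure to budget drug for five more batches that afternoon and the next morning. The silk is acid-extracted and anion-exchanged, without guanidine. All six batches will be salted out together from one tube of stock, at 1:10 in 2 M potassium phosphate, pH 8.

Best answer: Carrying a loading figure between batches is risky when their protein has been handled differently, because handling can change how it assembles. Acid-extracted silk, though less negative in solution than heat/guanidine silk, can give more negative spheres holding about 1.7 times the doxorubicin, probably owing to different folding.

Such a mismatch requires two processing histories, and your single tube has only one. Whatever the acid route does to the five batches, it also does to the pilot, and your figure will come from finished spheres. Go ahead as written, and budget from the pilot's drug uptake per milligram.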